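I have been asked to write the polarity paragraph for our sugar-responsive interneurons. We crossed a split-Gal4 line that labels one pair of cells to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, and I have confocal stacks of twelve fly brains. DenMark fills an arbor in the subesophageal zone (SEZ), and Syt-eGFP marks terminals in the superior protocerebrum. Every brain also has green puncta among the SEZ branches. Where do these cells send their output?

I am tempted to claim local output, but this reporter can stain the SEZ green aberrantly, apparently without Gal4. A clean driver and twelve matching brains cannot help, because all carry the same reporter. The evidence is only qualitative, so I will cross our stock to flies without Gal4 and stain and image the progeny alongside experimental brains at identical settings. Puncta will count only if they follow membrane-labeled branches and clearly exceed those controls. Meanwhile I will write: "Labeling suggests SEZ input and protocerebral output. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly."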